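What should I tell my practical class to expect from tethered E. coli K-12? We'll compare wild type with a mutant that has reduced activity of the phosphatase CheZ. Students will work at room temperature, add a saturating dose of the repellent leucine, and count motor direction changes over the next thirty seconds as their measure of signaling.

Your design weakens a pathway's shutoff, applies maximal input, and then counts transitions. Transitions need not increase with signal, since a system held firmly in one state makes very few.

CheZ removes the signal for clockwise rotation, while repellent raises it. I therefore suspect that mutant motors will stay mostly clockwise and may switch less than wild type. Students would then conclude that the mutant signals less.

Prepare them for the possibility that losing a brake lowers switching under strong stimulation because there is too much signal. Whether your particular allele crosses from above wild type to below it needs a pilot. Titrate leucine from zero to saturation, include a cheA kinase null, and record rotation direction too. Wherever switching collapses, reduce kinase activity with graded additions of an attractant such as aspartate. Switching should reappear if signal was excessive, but not if it was lacking.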